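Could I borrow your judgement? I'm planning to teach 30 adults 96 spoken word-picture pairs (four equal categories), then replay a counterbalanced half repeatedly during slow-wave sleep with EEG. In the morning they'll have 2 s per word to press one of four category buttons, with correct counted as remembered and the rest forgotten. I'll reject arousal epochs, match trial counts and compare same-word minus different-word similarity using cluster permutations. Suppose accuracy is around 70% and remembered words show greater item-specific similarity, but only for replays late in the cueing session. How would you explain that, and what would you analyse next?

My first thought is that some "remembered" words will be lucky guesses. With four buttons, 70% correct implies roughly 60% known and 10% guessed correctly, so about one in seven remembered words is mislabelled. That would dilute the contrast a little, but the same labels apply to early and late replays, so it wouldn't create your timing pattern.

Why late, then? Repeated cueing might progressively stabilise the traces that survive until morning, making their reactivation more consistent. Alternatively, later cues might land in sleep that better supports reactivation. Either way, significance late but not early doesn't itself establish a change.

So I'd first test the memory-by-session-half interaction directly, with matched trial counts, then model similarity against repetition number alongside slow-wave and spindle activity. I'd also draw different-word pairs from within the same category to confirm that the effect is item-level, and ask whether it predicts each participant's cued-minus-uncued benefit.

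If the interaction holds, my working explanation would be that item-specific reactivation builds with repeated cueing for the words that are later remembered.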